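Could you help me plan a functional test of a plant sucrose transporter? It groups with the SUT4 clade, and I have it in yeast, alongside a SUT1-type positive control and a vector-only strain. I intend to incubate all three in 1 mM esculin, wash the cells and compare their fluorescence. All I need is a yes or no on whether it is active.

Use 8 mM esculin at pH 5 as your starting point. At 1 mM, an active transporter with low affinity can give you a false “no” while your positive control looks perfect. These settings suit potato SUT4, but findings elsewhere vary, so test 1, 2, 4 and 8 mM against equally treated vector cells. Answer “yes” when uptake reproducibly exceeds that baseline and 20 mM sucrose suppresses it more than glucose or sorbitol does. Partial suppression is enough. Should every dose fail, turn to radiolabelled sucrose before deciding.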